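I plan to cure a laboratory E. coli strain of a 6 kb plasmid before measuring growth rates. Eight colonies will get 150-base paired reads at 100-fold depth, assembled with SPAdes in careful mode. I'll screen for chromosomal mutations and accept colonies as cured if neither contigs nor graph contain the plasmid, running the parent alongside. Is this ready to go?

Your two criteria both depend on one earlier operation. When tests need the same thing to go right, a single failure produces matching negatives. Mouse histologists meet this when two antibodies both miss a repeat protein in tissue sections, possibly because of its shape, although denatured extracts contain it.

For you, the shared requirement is that the plasmid survive assembly. If it doesn't, you could label a carrier cured, compare it with its parent and conclude that the plasmid costs nothing.

SPAdes does sometimes lose an entire plasmid from contigs and graph while the reads still hold enough to rebuild it. Neither your depth nor recovery in the parent excludes this. Add a step: map each colony's trimmed reads to the plasmid together with its own assembly. Calculate the fraction of plasmid covered and median plasmid depth over median chromosomal depth, comparing with the parent and a plasmid-free control. Cured colonies should lack plasmid-specific coverage. Resolve faint signals by PCR on the sequenced extract.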